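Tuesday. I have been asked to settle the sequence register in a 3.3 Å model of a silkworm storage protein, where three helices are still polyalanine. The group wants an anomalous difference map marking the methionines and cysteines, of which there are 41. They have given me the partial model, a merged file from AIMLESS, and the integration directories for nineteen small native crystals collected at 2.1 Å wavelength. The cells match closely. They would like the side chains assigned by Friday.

My register will depend on sulfur peaks, and those depend on Bijvoet differences near 1%. The supplied file could be fine for refinement while leftover scaling errors have swamped those differences. I could then mistake a missing peak for a misplaced methionine.

I will therefore start from the integration directories, check that indexing agrees across crystals and with the model, and run all nineteen through phenix.scale_and_merge, keeping Friedel mates separate. Its local scaling and anomalous weighting are what I need. I must put minimum_datafile_fraction below the smallest-to-largest ratio of observation counts so that short sweeps survive. A crystal with no anomalous correlation of its own stays in.

I would like multiplicity in the hundreds and I/σ well over 100, but I will request more data only after seeing this merge. The gain is not established for every protein, so I will calculate maps from both files with identical model phases and compare peak heights at sulfurs already built with confidence. The better map will guide the three helices.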